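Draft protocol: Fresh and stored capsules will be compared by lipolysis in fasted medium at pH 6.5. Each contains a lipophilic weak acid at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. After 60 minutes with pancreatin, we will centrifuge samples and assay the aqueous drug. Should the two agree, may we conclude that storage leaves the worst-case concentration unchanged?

Comments: The draft treats the last value as the worst one. Wherever a disturbance can subside, groups may converge after passing through quite different extremes. Boxes of insect larvae on different feeds can be equally warm at harvest, although one overheated days earlier.

Here the disturbance is the onset of digestion, and it subsides as drug re-enters the aqueous phase. Agreement at an hour would leave the true minima unknown, and any deeper dip in stored capsules could pass undetected.

This composition can give its highest aqueous concentration during dispersion and its lowest within minutes of enzyme addition. Drug collects in dense oil and precipitate before partly returning, possibly because early digestion products briefly exceed what the medium can solubilise. Please revise as follows.

1. Take the high sample just before adding pancreatin.
2. Take the low sample about 5 minutes afterwards, and inhibit lipase immediately.
3. Spin both at 9,800 g and 37 °C for 15 minutes, avoiding the oil above the pellet when pipetting.
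4. Confirm that the first is near the uncentrifuged total and the second well below it, then compare fresh and stored capsules.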